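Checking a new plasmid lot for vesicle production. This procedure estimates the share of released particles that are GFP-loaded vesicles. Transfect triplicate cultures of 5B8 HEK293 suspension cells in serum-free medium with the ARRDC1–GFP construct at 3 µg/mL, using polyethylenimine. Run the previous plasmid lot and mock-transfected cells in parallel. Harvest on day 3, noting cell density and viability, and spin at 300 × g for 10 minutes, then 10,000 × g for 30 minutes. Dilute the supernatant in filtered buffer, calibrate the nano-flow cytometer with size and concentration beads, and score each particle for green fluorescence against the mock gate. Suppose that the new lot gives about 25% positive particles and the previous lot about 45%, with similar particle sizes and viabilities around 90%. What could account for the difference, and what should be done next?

The obvious reading is that the new lot transfects or expresses less well, so loaded vesicles make up less of the total against the particles that the cells release anyway. Likely causes are an overestimated DNA concentration, which also alters the polyethylenimine-to-DNA ratio, a lower supercoiled fraction, or carry-over of salt, RNA or endotoxin.

GFP aggregates or vesicle fragments could also score as positive, and the mock gate would not exclude them. To create this gap, however, they would have to account for nearly half of the previous lot's positives while being largely absent with the new lot. Both lots encode the same protein and go through the same cells and spins. Similar high viabilities argue against extra lysis, and similar sizes give no sign of a separate debris population. Such material might raise both percentages a little, but it is a poor explanation for 45% against 25%.

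Next, measure both lots with a DNA-specific dye, check their absorbance ratios and endotoxin, and run uncut and digested samples on a gel to compare supercoiling and confirm identity. Repeat the transfection at matched, verified DNA amounts, recording the percentage and brightness of GFP-positive cells and the positive particles released per cell. If correcting the concentration closes the gap, use the corrected value; otherwise, prepare the plasmid again.

Provided the triplicates agree, the reading holds that the new lot is underperforming, most probably through poorer transfection.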